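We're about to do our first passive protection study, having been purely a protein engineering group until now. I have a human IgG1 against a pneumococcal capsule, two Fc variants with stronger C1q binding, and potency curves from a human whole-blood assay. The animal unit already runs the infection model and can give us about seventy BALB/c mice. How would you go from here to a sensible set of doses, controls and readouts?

I'd spend 20 mice finding the parent antibody's partially protective dose, then 50 comparing all three around it, since fully protective doses hide any improvement. Human blood potency won't reliably predict mouse doses. A parent that looks weak with human complement can work well with mouse complement and protect mice, narrowing the variants' lead.

- First, check C3 deposition on the challenge strain in fresh mouse serum, because stronger human C1q binding may not carry over. Titrate all three for uptake by human neutrophils in 2.5% BALB/c serum, with heat-inactivated controls. If the gap shrinks, plan for a smaller effect in mice. Confirm the serotype, over 95% monomer and endotoxin below 1 EU/mg.
- For the pilot, give four mice each 0.3, 3, 30 or 100 µg of parent, or 100 µg of isotype control. Inject intraperitoneally 24 hours before the unit's standard challenge.
- In the main study, test each antibody at the half-protective dose and at roughly threefold and ninefold lower, with five mice per group and five isotype controls.
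- Make blood CFU at about 24 hours the primary readout, or lung CFU for a nonbacteremic pneumonia model. Where possible, follow survival to agreed humane endpoints too.
- Measure serum human IgG just before challenge, since Fc changes can speed clearance.

Randomize across cages, blind the scoring, plate the inoculum, and analyze log CFU across doses together. These numbers will only resolve large differences. If survival must be primary, take the better variant and the parent forward at two doses with ten mice per group, plus ten controls.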